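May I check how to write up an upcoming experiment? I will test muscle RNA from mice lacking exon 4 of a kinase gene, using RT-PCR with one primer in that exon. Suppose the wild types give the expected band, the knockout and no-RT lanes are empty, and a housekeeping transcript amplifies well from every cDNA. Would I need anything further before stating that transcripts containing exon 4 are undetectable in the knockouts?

Report that result as it stands, with no further assay. The wild-type band would show that your primers work, and the housekeeping product would show that the knockout samples contain amplifiable cDNA.

Extra work is needed when a knockout gives a band despite a clean no-RT control. That happens with mouse Rap1a, where transcribed retrocopies, spliced messages reinserted elsewhere as DNA, keep both primer sites after the parent is disrupted. Such a band has to be identified by sequencing or diagnostic digestion before anyone declares the knockout a failure.

In the outcome you describe, however, the knockout lanes are empty. Copies only add signal, so they could not explain a blank lane. You would have no reason to search for them and no product to identify.

Run the genotypes together under the same cycling conditions, and show the target, housekeeping and no-RT reactions in one figure. Then state that transcripts containing exon 4 were detected in wild-type muscle and were undetectable in knockout muscle.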